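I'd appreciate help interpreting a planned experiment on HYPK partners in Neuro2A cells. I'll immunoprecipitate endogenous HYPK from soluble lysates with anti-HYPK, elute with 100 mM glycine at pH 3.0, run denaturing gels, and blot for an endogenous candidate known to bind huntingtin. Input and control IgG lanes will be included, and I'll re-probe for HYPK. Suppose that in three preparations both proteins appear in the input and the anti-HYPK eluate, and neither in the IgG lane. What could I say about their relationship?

Start with what else could carry your candidate into the eluate. The beads, tubes and antibody surfaces can all adsorb protein, but a matched IgG sample shares those surfaces and is blank. HYPK itself is flexible and chaperone-like, so it might collect proteins indiscriminately, which IgG would not reveal. That would require substantial nonspecific binding to survive washing in all three preparations. With endogenous protein levels and aggregates cleared from the lysate, this is less likely than a selective association. Probing for an abundant unrelated protein would be an easy check.

The glycine releases antibody as well as antigen unless the antibody is cross-linked, giving bands near 50 and 25 kDa. These could mimic a candidate of similar size, but should also appear with an equal amount of same-species IgG. The acid and SDS will break up complexes, which does no harm here because the association has already been captured and you are detecting its components separately.

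You could say that endogenous HYPK and the candidate reproducibly co-immunoprecipitate from soluble Neuro2A lysates, supporting their presence in a shared complex. You could not yet say that they bind directly, since huntingtin or another protein could bridge them, nor that huntingtin is in that complex. A reciprocal immunoprecipitation would strengthen the finding, while huntingtin depletion or binding between purified proteins would address how they are connected.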